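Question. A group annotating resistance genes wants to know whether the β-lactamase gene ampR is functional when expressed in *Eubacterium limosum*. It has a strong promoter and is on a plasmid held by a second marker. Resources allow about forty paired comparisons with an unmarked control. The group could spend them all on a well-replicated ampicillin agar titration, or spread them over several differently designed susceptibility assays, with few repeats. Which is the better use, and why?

Model answer. The first design repeats one condition in support of a claim that reaches well beyond it. Replication reduces uncertainty about what happens in that condition, but reveals nothing about others. If an activity shows only with certain compounds or in certain surroundings, repeating the wrong assay simply makes a mistaken conclusion look secure.

Here the condition is ampicillin in agar, and the claim concerns function in the host. In *E. limosum*, ampR confers no resistance on such plates, so the group would probably annotate it as inactive. However, it protects against ampicillin up to about 5 µg/ml in broth, and separates marked from unmarked cells on carbenicillin agar at about 15–25 µg/ml. This could not be deduced from the gene's identity. Its cause is unknown, and the limits are approximate and may vary with strain.

The second design is better, provided that it varies the drug and the medium, since a gene that fails on one antibiotic's plates may work with an analogue or in liquid. The group should test ampicillin and carbenicillin, each on agar and in broth, at 0.5, 1, 5, 10, 15, 20, 25, 35 and 50 µg/ml. That uses thirty-six comparisons, leaving a few to repeat the most promising doses. The steps should not be widened to save material, because carbenicillin at 10 and 30 µg/ml could show no difference between strains. The annotation should then state the drug, medium and range in which protection appears.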